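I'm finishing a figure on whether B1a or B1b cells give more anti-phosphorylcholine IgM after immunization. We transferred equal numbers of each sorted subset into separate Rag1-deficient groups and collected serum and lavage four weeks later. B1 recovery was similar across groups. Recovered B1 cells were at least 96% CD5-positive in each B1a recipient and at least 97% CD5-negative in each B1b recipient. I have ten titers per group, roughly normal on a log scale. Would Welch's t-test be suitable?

Yes, compare the two groups directly. That approach becomes misleading when B1a recipients accumulate B1b cells over the weeks, so that the group label no longer describes the cells present. Your endpoint staining shows that every mouse kept the phenotype it received.

Run Welch's test on the log titers, display the individual mice, and report the ratio of geometric means with its 95% confidence interval. Put the recovered percentages in the legend. Graft stability differs among labs, so check it again whenever you repeat the transfer.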